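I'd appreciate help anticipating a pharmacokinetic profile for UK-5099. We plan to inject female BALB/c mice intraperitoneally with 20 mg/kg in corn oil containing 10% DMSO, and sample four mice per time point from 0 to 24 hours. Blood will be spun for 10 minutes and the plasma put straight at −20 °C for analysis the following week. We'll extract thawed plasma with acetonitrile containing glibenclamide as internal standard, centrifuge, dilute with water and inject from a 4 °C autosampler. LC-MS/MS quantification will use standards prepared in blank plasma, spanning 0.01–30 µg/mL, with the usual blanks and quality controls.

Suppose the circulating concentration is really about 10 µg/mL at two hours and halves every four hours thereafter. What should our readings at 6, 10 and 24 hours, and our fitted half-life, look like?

Counting from two hours, I get one half-life by 6 hours, two by 10 hours and five and a half by 24 hours. All the resulting concentrations fit the calibration range, with the last about twenty times above the lowest standard.

Could UK-5099 disappear between bleeding and injection? Its cyanoacrylic acid group can add thiols, but that addition is readily reversible, and the electron-donating indole and ionised carboxylate temper its reactivity. It also has no ester for mouse plasma esterases to cleave. With prompt freezing, about a week at −20 °C, protein precipitation and a cold autosampler, I see little reason for substantial loss.

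How much would matter? A uniform percentage loss would lower every reading without changing the half-life. To shorten the fit from four hours to roughly three and a half, the 24-hour sample would need to lose about 40% relative to the two-hour sample. That seems unlikely with matched handling, and quality controls stored alongside the samples would reveal appreciable decay.

The corn oil could prolong absorption, but the stated circulating decline already includes that. It affects whether I can attribute the half-life purely to elimination, without altering the readings.

I therefore expect about 5 µg/mL at 6 hours, 2.5 µg/mL at 10 hours and 0.22 µg/mL at 24 hours. A log-linear fit from two hours onward should give a rate constant near 0.173 per hour and an apparent half-life of about four hours.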